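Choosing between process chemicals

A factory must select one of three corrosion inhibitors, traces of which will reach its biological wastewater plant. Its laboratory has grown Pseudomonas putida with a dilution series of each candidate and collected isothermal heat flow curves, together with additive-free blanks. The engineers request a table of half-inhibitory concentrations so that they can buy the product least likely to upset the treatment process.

An IC50 has meaning only for a stated quantity in a stated growth phase. One calculated from the initial exponential rise may favor a product that acts late, or one whose effects on maximal rate and nutrient affinity balance out. The ranking must therefore begin with those two properties in each phase.

Display power P as a function of total evolved heat H, and use peaks and shoulders to identify successive phases. Leaving out transitions and tails, fit each with

P = r0·H·(H0 − H)/(H0 − H + Hf).

The constants are the saturated growth rate r0, the projected heat at depletion H0, and the half-saturation heat Hf. Reliable separation requires a peak comfortably above H0/2.

Next obtain the saturation x = Hf,blank/(Hf,blank + Hf,dose) and the relative rate y = x·r0,dose/r0,blank. Each is 0.5 for the blank. The concentration bringing y to 0.25 is that phase's IC50 for growth at the nutrient level that half-saturates the blank. Tabulate it alongside x, and compare products by their most sensitive phases.

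Agreement between laboratories is untested, so run the candidates under identical conditions.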